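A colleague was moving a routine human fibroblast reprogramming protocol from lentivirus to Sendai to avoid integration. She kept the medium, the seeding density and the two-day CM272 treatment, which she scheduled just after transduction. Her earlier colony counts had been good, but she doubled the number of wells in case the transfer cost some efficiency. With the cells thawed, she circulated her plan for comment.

The step that needs changing is the CM272 treatment. Doubling the wells covers a moderate drop in efficiency, whereas this combination may yield nothing at any scale.

Her lentiviral experience does not settle the matter. An integrated transgene keeps its expression under the drug, while the factors it encodes gain better access to chromatin. Sendai has to copy its RNA continually, and CM272 induces the interferon response genes that cells use against RNA viruses. If the vector is lost, accessible chromatin achieves nothing.

She should strike the drug from this run and size it from untreated Sendai efficiency. Should she want both the enhancement and integration-free lines, she should use episomal plasmids, followed by 200 nM CM272 for 48 hours. Moving the dose ahead of Sendai is no established fix, since antiviral genes are already active after two days of exposure.

Support for this concern is narrow, and interferon remains the probable cause only. She can examine it in a few spare wells against vehicle. Vector RNA that declines during the first week while cells stay healthy would point toward antiviral restriction.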